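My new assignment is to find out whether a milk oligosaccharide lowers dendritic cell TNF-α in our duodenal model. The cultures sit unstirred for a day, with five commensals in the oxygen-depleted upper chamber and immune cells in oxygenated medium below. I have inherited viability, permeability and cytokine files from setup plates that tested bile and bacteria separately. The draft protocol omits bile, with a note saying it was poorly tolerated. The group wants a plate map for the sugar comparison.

Before comparing cytokines, I need a baseline with an intact epithelium. Without bile, the commensals may overgrow and breach it, so TNF-α would largely report injury. A sugar that merely changed bacterial growth could then look like an immune modulator.

The inherited files cannot justify omitting bile, because no well contained both bile and bacteria. Each can be destructive in this setting while the pair is tolerated. That expectation rests on little evidence, so my first plate will test it.

I'll cross 0, 2, 4 and 8 mM bile salts, plus a quarter as much phosphatidylcholine, with the presence or absence of our consortium, under final oxygen conditions and with dendritic cells. I'll read live/dead staining, Lucifer Yellow leakage, cytokines and strain abundance by viability qPCR. I'll keep the combined condition nearest 4 mM whose survival and barrier fall within replicate variation of hypoxic wells given neither addition, however bad the single additions look.

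Then I'll compare sugar with vehicle at that dose, tracking barrier function and bacterial numbers alongside TNF-α.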